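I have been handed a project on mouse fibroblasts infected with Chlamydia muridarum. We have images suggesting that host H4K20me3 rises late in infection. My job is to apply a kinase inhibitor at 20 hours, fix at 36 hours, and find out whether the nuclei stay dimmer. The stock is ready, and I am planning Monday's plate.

My instinct is to swap the medium, but that alone blunts hypermethylation in HeLa cells carrying C. trachomatis. If that happens here, refeeding everything would give me a fair comparison with a smaller phenotype, and I would never notice. I'll instead stir inhibitor or solvent into 100 µL of each well's own medium and put it back. I don't know whether this species and timing behave similarly, so I'll also leave some infected wells alone and merely refeed others, with matching mocks. Any gap will tell me what feeding costs.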